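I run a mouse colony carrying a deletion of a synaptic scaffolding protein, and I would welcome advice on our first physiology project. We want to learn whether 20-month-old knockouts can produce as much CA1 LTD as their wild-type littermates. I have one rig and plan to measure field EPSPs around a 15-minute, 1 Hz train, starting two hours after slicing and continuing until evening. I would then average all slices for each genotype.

In rat slices, LTD at 1 Hz needs hours after cutting to reach full size, and old tissue needs longer. Your daily average could thus blend unready slices with fully responsive ones. If the deletion changes that delay, even matched times could suggest a loss of capacity that later vanishes.

The timing comes from one laboratory's rats, so map it in your mice first.

1. Log each dissection, and keep slices at 28–30°C in carbogenated solution with a calcium/magnesium ratio above 1.5.
2. Recording at 25–28°C, induce separate slices at 3–5, 5–7 and beyond 7 hours, after stable baselines.
3. Compute LTD as 100 × (1 − post/baseline), taking post as the slope 30–40 minutes after the train.
4. Plot LTD against elapsed time by genotype, and test their interaction with slices nested within mice.
5. Collect the main data where both curves are level, provisionally 5–7 hours, balancing times between genotypes.

Verify blockade by 80 µM D-APV in that window, and keep early results separate, because they may also be biologically meaningful.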